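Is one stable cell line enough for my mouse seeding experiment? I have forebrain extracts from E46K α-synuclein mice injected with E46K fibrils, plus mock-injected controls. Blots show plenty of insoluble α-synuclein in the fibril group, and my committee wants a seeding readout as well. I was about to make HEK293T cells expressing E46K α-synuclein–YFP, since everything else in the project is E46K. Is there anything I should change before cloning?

Add A53T to that construct, keeping E46K and the full-length protein. Despite the perfect match, E46K alone can give you pure background with brains like yours. The suspected reason is that these seeds grow too slowly for cells that double daily, and A53T speeds aggregation while E46K maintains compatibility.

This has not been widely tested, so make your original line too. Expose both to blot-positive and mock extracts for about four days, then divide aggregate fluorescence by cell count. Keep whichever line rises most clearly above its own mock baseline.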